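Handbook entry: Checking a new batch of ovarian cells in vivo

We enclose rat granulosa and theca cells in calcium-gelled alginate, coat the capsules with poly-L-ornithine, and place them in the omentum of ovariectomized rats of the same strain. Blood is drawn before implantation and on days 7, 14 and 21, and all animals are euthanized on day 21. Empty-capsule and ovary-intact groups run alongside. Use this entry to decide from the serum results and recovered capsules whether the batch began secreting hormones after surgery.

Estradiol from coated, calcium-gelled capsules can start to fall around day 40-60 even though progesterone holds, FSH and LH stay suppressed, and the cells remain alive. Long experiments therefore need weekly estradiol measurements through day 90, and an isolated fall puts the gel under suspicion. This batch check ends on day 21, well before that window, and asks only whether secretion starts. Use the usual capsules and the ordinary analysis.

1. Confirm that estradiol was low before implantation and stayed low in the empty-capsule rats. Leftover ovarian tissue could otherwise be mistaken for a working graft.

2. Assay estradiol and progesterone with the groups distributed across plates. This keeps plate differences from looking like treatment effects.

3. Subtract the empty-capsule mean from the treated mean on each sampling day, and report the difference with a confidence interval. This estimates what the cells contribute above background. Count each rat as one replicate.

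4. Compare the treated values with those of the ovary-intact rats to judge how complete the replacement is. Expect scatter in intact animals, because their hormones follow the estrous cycle.

5. Measure FSH and LH. Values below those of the empty-capsule group support the conclusion that the pituitary is responding to the graft.

6. Examine the recovered capsules for breakage, cell viability and fibrosis. These are sensible first places to look if secretion was weak.

7. Pass the batch if both steroids clearly exceed background and the explants are healthy. Record the result as secretion through day 21, since that is the period observed.

There is no reason to add a second crosslinker or prolong this check. Late performance varies between labs for unknown reasons, so anyone who later uses these capsules for several months should verify it in that experiment.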